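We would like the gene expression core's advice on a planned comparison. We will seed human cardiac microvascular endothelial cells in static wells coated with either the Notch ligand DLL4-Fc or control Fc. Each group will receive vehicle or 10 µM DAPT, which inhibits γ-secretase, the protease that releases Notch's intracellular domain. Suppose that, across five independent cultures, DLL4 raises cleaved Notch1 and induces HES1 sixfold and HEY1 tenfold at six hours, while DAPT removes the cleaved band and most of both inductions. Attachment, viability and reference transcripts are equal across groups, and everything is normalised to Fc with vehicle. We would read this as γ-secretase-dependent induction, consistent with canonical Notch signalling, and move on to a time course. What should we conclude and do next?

Start with the cells landing on the coated plastic. Anchored DLL4 gives their Notch receptors something to pull against, exposing the site for the first protease cut. Then γ-secretase releases the intracellular domain, which enters the nucleus and switches on targets including HES1 and HEY1. You see both the cleaved intermediate and the expected transcripts, at a sensible time, in five independent cultures.

What else could have come along that route? The Fc portion or the coating procedure might stimulate the cells, but the control wells share both. DLL4 might retain a different number of cells, or DAPT might make them sick, but attachment and viability are equal. Solvent is covered by the vehicle groups. Once the RNA is extracted, a shifting denominator could manufacture a fold change, yet the reference transcripts are steady, and using Fc with vehicle throughout keeps all four groups on one scale.

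Could DAPT merely be lowering background signalling between neighbouring cells? Your Fc with DAPT group already measures that, and removing a baseline contribution would not erase most of a sixfold or tenfold rise. It is true that γ-secretase has other substrates, and that these cells can express other Notch receptors. That would matter if you claimed Notch1 alone was responsible, but your wording makes no such claim. The small remaining induction is also unsurprising, since inhibition can be incomplete below a blot's detection limit and HES1 has other inputs.

As for the static wells, they lack the shear of a vessel, but all groups share that condition and you are asking about the response to a supplied ligand. None of these alternatives survives as a reason to change the experiment.

With those results, I would be very confident in concluding that DLL4 induces HES1 and HEY1 in a largely γ-secretase-dependent manner, consistent with canonical Notch signalling. Go ahead with the time course as planned.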